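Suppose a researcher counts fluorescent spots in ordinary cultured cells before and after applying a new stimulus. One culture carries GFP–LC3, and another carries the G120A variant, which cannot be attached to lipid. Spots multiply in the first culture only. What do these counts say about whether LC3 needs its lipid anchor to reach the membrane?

The microscope sees only tagged LC3, although both cultures also contain untagged, lipidated LC3. A low G120A count therefore has two possible origins: the mutant cannot bind, or invisible LC3 takes its place. Competition remains a hypothesis, but these counts cannot exclude it. Removing all LC3 lipidation separates the predictions, so express each reporter in ATG5 knockouts and calculate stimulated minus vehicle spots per cell. If both gain membrane spots, the anchor is unnecessary. If neither does, although the target membranes still form, a requirement is supported.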